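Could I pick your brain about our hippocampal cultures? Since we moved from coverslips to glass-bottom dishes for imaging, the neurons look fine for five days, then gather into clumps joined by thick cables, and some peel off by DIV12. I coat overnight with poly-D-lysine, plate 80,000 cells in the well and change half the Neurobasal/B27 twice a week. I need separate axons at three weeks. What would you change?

Your neurons are probably losing their grip on the glass, so I'd change the surface preparation first. Treat the well with 1 M HCl for an hour, or plasma clean it, and rinse thoroughly. Coat overnight with fresh, high molecular weight poly-D-lysine at 0.1 mg/ml in borate buffer, pH 8.5, wash three times, then add laminin at 5 µg/ml for two hours.

Crowding also encourages cables. In a 14 mm well, you're plating about 520 cells/mm², so try 25,000 to 30,000 cells. Feed gently, replacing a third weekly, and limit evaporation with a dish of water alongside.

Next plating, compare both coatings at both densities. If all still clump, try 0.05% polyethyleneimine, or return to coverslips in an imaging chamber. Sparse GFP transfection will let you follow single axons even where they bundle.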